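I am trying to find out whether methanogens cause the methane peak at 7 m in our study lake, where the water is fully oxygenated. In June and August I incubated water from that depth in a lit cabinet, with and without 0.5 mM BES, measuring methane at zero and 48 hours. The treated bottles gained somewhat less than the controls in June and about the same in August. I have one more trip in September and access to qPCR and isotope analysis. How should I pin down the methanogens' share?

Spend your effort first on detecting the methanogens themselves. BES can boost methane output in oxygenated lake water, occasionally more than tenfold, with no sign of active methanogens. What you measured is control − BES = eM − S, with M the methanogenic rate, e the proportion suppressed, and S the additional net production provoked by BES. June may therefore understate their role, and August could conceal successful inhibition balanced by stimulation. That balance is a deduction, but your data cannot exclude it.

Here is what I would do in September.

First, preserve filters when incubation begins and ends, giving priority to unamended bottles. Quantify mcrA and methanogen 16S rRNA in both DNA and RNA, and establish detection limits. Convincing absence points to a minor role. Expression alongside a BES decrease shows support for involvement, though it gives no percentage.

Second, prepare both treatments in light and darkness, plus bottles at roughly 500 µmol photons per square metre per second. If strong light and BES give similar increases, suspect phototrophs, remembering that light also suppresses oxidation. Include sterile-filtered water with and without BES to catch abiotic production. The dark and filtered sets are my precautions.

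Third, replace the single endpoint with triplicates sacrificed at, say, 0, 4, 8, 16 and 24 hours, reading oxygen each time. Use two-sided slope comparisons. If you continue longer, fit segments, because production and consumption can alternate.

Fourth, measure phnJ, pmoA, and protochlorophyllide and chlorophyllide reductase transcripts against recA. These track methylphosphonate cleavage, methane oxidation and pigment synthesis. Rising reductase expression under BES indicates that it affects other organisms, although the connection to methane is only correlational.

Fifth, combine concentrations (C) and carbon isotope values (δ) for each treatment as δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial), provided oxidation is negligible. Even values below −55‰ can come from the stimulated source.

Stimulation changes within a lake, so do not use September to correct June or August. Report those as net BES effects.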